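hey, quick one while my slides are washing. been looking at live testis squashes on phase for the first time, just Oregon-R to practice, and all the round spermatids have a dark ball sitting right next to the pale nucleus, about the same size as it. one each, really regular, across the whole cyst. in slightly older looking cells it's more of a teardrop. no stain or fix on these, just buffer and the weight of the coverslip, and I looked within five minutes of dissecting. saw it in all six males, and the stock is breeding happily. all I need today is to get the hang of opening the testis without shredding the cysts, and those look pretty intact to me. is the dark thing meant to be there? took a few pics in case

Yes, it's meant to be there. That's the nebenkern, the spermatid's mitochondria fused and wrapped into one layered ball, which is why this is called the onion stage. The teardrops are the normal next step, as it unfurls and lengthens alongside the growing axoneme. One dark nebenkern per pale nucleus, at about the same size, is just what wild type should look like, and seeing that across whole cysts means your dissections are going well.

For the next few:

1. Open the testis about a third of the way along from the closed tip, and let the cysts spill out without pulling on them.

2. Lower the coverslip gently. If the cells need flattening, touch a tissue to the edge while you watch, and stop as soon as the nuclei look crisp.

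3. Look within about 15 to 20 minutes, before the prep starts to deteriorate. Pressure can merge neighboring cells, so several nuclei and nebenkerns in one cytoplasm usually just reflects the squash.

A complete cyst has 64 spermatids, so a rough count tells you how gentle you've been. Hang on to the pics, too, as they'll be a handy wild-type reference when you get to mutants.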